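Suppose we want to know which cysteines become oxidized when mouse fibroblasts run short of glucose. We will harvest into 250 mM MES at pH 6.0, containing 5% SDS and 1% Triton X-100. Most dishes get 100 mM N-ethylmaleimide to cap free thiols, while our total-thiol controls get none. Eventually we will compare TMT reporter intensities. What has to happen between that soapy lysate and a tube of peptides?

Less has to happen than you might think. We capture the protein on carboxylate magnetic beads with ethanol, a procedure called SP3, and we do it right there at pH 6.0.

Some of you will want to neutralize first, because trypsin and TMT need mildly alkaline conditions. But think about the order of events. The MES will be washed away before either reagent arrives, and mouse cell protein binds well from this buffer, with or without the N-ethylmaleimide. Neutralizing just gives you more pipetting.

So shear the DNA and hold the lysate at 55 °C for 30 minutes. Take 200 µg of protein in 200 µl, add 40 µl of beads at 50 µg/µl, and mix in 400 µl of absolute ethanol. Pull the beads aside with the magnet and wash them twice in 80% ethanol.

Now we change the pH. For capped samples and controls alike, resuspend the beads in 50 mM HEPES, pH 7.7, and digest with trypsin and Lys-C, each at 1:100 enzyme to protein.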